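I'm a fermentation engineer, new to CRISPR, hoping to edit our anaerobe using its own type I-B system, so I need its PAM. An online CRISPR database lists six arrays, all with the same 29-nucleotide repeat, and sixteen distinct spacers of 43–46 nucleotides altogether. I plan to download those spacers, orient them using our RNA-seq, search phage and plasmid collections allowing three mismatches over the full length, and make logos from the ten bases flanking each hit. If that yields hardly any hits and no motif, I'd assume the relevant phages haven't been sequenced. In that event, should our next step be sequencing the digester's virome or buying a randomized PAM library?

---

Sixteen spacers is a small sample, and digester phages are poorly represented in databases, so few hits would be believable. Wrong orientation wouldn't cost you hits, since the search covers both strands. But blaming the collections assumes that your queries consist entirely of invader sequence.

The lengths make me doubt that. Type I-B spacers are usually in the mid to upper thirties, so yours look about eight bases too long. A 29-base repeat is plausible by itself, but I-B repeats of about 37 also occur, and moving eight bases across the boundary would give a 37-base repeat with ordinary spacers of 35 to 38. Your arrays average only about three distinct spacers each, so one degenerate terminal repeat could easily make the software call the repeat too short.

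In that case each downloaded spacer carries repeat sequence that its target never had. Eight extra bases would add about six mismatches, so your cutoff would reject even a perfect protospacer. Any surviving hits could also mislead, because if the extra bases sit at the 5′ end, the true PAM would lie inside the alignment and be missing from your logo.

I think misplaced boundaries are the likeliest fixable cause of an empty result, so I wouldn't buy either yet. Line up the oriented spacers in their genomic arrays and look for nearly identical bases at either end. Trim those off, repeat the search, and read the PAM immediately 5′ of the corrected protospacers on the strand matching the spacer. If the ends share nothing, or the corrected search still fails, buy the PAM library and build it around a verified spacer. It tests recognition directly, whereas a virome may contain no targets for so few spacers.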